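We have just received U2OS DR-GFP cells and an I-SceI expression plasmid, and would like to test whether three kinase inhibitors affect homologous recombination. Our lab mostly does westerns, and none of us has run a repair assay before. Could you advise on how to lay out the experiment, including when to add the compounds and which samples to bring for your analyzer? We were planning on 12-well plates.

I'd run triplicate wells in three independent experiments.

- Seed about 100,000 cells per well. Next day, transfect 0.8 µg I-SceI plasmid plus 0.1 µg mCherry plasmid to track transfection.
- Change medium after 6 hours and add inhibitors at doses that block their targets on your westerns, refreshing daily.
- Include matched DMSO, and RAD51 siRNA (given 48 hours earlier) as a positive control.
- Run empty vector wells with DMSO and each inhibitor, since a drug that raises green background without I-SceI can hide inhibition. If one does, retest it with a pre-cut reporter plasmid.
- At 72 hours, trypsinize, resuspend in 300 µl PBS with 2% serum, and filter. Bring everything on ice, plus untransfected, GFP-only and mCherry-only cells for setup.

Collect 30,000 live singlets and compare percent GFP among mCherry-positive cells. Expect a few percent of all cells to be green with I-SceI and DMSO. Fix spare wells for cell cycle profiles, because G1 arrest alone lowers recombination.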